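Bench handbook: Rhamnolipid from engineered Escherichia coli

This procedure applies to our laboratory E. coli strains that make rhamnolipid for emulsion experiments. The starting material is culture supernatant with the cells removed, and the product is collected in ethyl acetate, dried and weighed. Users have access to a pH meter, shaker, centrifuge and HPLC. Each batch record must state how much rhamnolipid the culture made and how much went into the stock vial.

1. Use M9 or another minimal medium where growth allows. Peptides in LB feed the interphase, a band between the liquids that seems to capture rhamnolipid, and adjusting acidity may not overcome them.

2. Withhold a sample before treatment. It establishes what the culture made.

3. Titrate to pH 3.0 with HCl, and back-titrate with NaOH if needed before solvent is added. This is the critical step. Although protonated rhamnolipid prefers ethyl acetate, the band becomes heavy near pH 1. It also grows toward neutrality, and mildly alkaline samples may give no clear solvent layer. A substantial band can take around half your product.

4. For each new strain or medium, or a stubborn band, carry triplicates at pH 2, 3, 4 and 5 through the steps below. Adopt the setting with the most product in the solvent and the neatest boundary. The default derives from limited work in Pseudomonas putida and may not suit E. coli.

5. Mix 10 mL of ethyl acetate with every 50 mL of sample for 30 minutes, at about 250 rpm and room temperature, to allow transfer.

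6. Spin, examine the boundary and write down each layer's volume. Ethyl acetate is partly water-soluble, so the volumes you added would give incorrect masses.

7. Transfer only clear upper liquid, and hold on to the band until the product is accounted for. A fresh-solvent wash of it is plausible but unvalidated.

8. Determine rhamnolipid mass, as HPLC concentration times volume, in the input (S), lower layer (A) and upper layer (O). Enter O/S as recovery. Removal, (S − A)/S, can top 98% even in a poor extraction, so it cannot stand in for recovery, and re-extracting the lower layer gains almost nothing. Enter (S − A − O)/S as the inferred share in the band.

9. Compare protein in the water before and after as a cross-check, since its loss tends to follow band size.

10. If only a dry weight is available, flag any batch with a pronounced band, because that weight probably understates production.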